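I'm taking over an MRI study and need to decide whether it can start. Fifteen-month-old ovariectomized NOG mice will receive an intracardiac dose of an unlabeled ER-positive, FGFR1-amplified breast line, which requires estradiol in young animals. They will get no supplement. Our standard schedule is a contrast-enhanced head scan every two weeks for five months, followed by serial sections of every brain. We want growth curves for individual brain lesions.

Most people would ask whether MRI will overlook small lesions, but sectioning every brain will tell us what it misses.

I'm less easy about expecting five undisturbed months on the strength of a requirement defined in different animals. Such a measurement tests a pairing of graft and recipient. With a new recipient, the graft may grow where it previously couldn't, and an instrument aimed at one site won't report it.

Our recipients are old, and our coil covers only the head. Aged NSG mice can sustain this type of cancer outside the brain as well as within it, with no estradiol and no ovaries. The mechanism is unknown, and the evidence covers very few lines, so in NOG mice it remains a suspicion. Still, the strains are close. Unseen body tumors could cut our curves short while the slower brain lesions are barely measurable.

I won't treat the estradiol requirement as permanent, or launch the full cohort yet. First I'll run a pilot in ovariectomized NOG mice of the same age, adding chest and abdominal scans and examining organs at necropsy. Humane endpoints will assume substantial systemic disease from the outset. The pilot should give me the fraction surviving long enough, s, and the fraction of survivors with brain lesions, p. For an expected k usable animals, I'll then inject k/(s × p).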